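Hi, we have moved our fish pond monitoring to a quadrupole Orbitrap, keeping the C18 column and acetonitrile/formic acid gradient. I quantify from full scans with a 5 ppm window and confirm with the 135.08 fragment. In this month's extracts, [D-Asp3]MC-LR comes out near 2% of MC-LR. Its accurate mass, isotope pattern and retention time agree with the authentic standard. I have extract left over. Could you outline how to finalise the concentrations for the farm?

Reacquire the extracts with targeted MS/MS, because mass resolution cannot separate compounds with the same formula. Where MC-LR dominates, isomers lacking an Adda backbone methyl can elute with [D-Asp3]MC-LR. They share its exact mass, isotope pattern and 135.08 fragment, so your full-scan area would include them.

1. Set up parallel reaction monitoring of 981.5 for standards and samples.
2. Quantify on the fragment near 539.3 and qualify on 375.2, with 599.4 as further support. Take the accurate masses from your standard. These ions place the missing methyl in residue 3.
3. Extract the counterparts near 553.3, 361.2 and 585.3, offset by 14.016 Da. Coincident peaks under the target indicate the Adda variants.
4. Check that [Dha7]MC-LR, expected near MC-LR, is resolved, because it also yields 539.3.
5. Compare separately calibrated results in the pond extracts. Those from 539.3 and 375.2 should match, while higher values from 135.08 or the full scan suggest hidden isomers.

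The variants' assignments rest on fragmentation without authentic standards, and their usual levels are uncertain, so verify the pattern on your system. Report the 539.3 results with quantitation limits established on the selective fragments, and label any full-scan values as summed isomers.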